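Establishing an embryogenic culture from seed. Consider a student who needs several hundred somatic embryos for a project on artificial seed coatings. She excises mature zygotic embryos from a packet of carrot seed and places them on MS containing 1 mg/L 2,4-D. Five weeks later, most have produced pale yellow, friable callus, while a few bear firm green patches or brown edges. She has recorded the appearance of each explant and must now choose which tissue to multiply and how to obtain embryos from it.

The meaning of callus color depends on the plant. In mature embryos of Catalpa bungei, 2,4-D with little cytokinin is liable to yield only brown tissue that fails on subculture. There, the better starting medium is MS with 1.5 mg/L BA and 0.2 mg/L NAA. Green, compact callus is retained because it can become embryogenic after transfer to DKW and then back to MS salts.

The student, however, is growing carrot, the classic example of embryogenesis induced by 2,4-D. Her yellow, friable callus is just what this species should produce, and she should follow the conventional procedure.

She first picks the yellow, crumbly tissue under sterile conditions, favoring portions with small, dense nodules. She leaves the brown edges and hard green patches behind. The selected tissue goes onto fresh MS with 1 mg/L 2,4-D and 3% sucrose at pH 5.8. It is kept at about 25°C and transferred every three to four weeks.

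To multiply it, she disperses some in liquid medium of the same composition, shakes it at about 100 rpm, and subcultures every two weeks. The auxin keeps clusters of embryogenic cells dividing while restraining their further development.

Next, she sieves the suspension to remove large lumps, washes the small clusters three times in hormone-free MS, and cultures them at low density in that medium. This is the step that matters most, because leftover 2,4-D and crowding both hold back embryo development.

Finally, she examines the cultures weekly. Globular, heart and torpedo stages usually appear over two to four weeks. She germinates a sample on solid hormone-free medium to confirm that both roots and shoots develop, and then collects embryos of a uniform stage for coating.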